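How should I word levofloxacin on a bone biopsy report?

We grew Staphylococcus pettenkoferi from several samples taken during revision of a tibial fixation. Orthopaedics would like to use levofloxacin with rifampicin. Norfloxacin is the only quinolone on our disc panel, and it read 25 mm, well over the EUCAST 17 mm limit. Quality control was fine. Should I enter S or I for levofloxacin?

Your 25 mm is small for S. pettenkoferi, whose norfloxacin zones centre on about 36 mm. Enter neither yet. The 17 mm limit is shared across staphylococci, and this species can acquire levofloxacin resistance without its zone shrinking that far. Good quality control will not expose that mismatch.

Tell the surgeons that the result is pending and get a levofloxacin MIC. With EUCAST version 15, report R above 1 mg/L, or I (susceptible, increased exposure) above 0.001 up to 1 mg/L. Should it be R, verify it by another method, then let it override the disc. If you can neither test nor refer the isolate, put "not determined" and explain that the screen may miss resistance in this species.

In future, treat passes under about 30 mm this way, and consider an MIC at any diameter for bone or blood infections. The supporting data are limited, so 30 mm is only a prompt to test. You can assess it by graphing zones against MICs for your own S. pettenkoferi, counting each patient once.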